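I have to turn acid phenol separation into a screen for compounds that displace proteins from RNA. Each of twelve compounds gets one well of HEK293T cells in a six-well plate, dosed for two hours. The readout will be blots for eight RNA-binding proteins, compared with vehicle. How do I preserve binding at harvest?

This assay looks for a decrease from a tiny sample. Whenever the starting signal sits near the detection floor, there is no room to see it fall.

Standard 254 nm UV would risk putting me there, as it probably fastens just a small portion of each bound protein. With barely visible vehicle bands, I would overlook active compounds.

Mild formaldehyde yields much more protein, so I'll use 0.1% for 10 minutes, then 125 mM glycine for 5 minutes. A single well is far below the usual scale, so I'll first try it beside UV, uncrosslinked and no-RNase wells. I need clear, RNase-dependent bands for my targets, without actin or histone H3. Because formaldehyde also holds indirect partners, promising compounds get a scaled-up UV experiment to establish whether direct RNA contact is what they disrupt.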